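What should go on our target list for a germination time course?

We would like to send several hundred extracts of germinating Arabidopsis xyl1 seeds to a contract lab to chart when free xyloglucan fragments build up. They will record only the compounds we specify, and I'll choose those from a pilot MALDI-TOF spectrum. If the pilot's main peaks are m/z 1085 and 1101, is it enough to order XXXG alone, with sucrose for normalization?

Best answer: No, add oxidized XXXG. Ordering one target assumes that 1101 is merely XXXG with potassium. Germinating xyl1 seed extracts also contain the oxidized sugar, and its sodium adduct hides at that same nominal mass. In negative-mode LC-MS of seeds chilled for 48 h and then given 36 h in light, it gives the stronger signal, while unmodified XXXG barely registers. You could pay for hundreds of nearly empty traces, with no way to recover the unrecorded ion.

Send a pilot extract first, made without glycanase and adjusted to 70% ethanol. Request size-exclusion LC using 50 mM ammonium formate plus 0.1% formic acid, with high-resolution detection of [M−H]⁻ at 1061.341 and 1077.336. Have them verify that 1077 yields 941, a 136 Da cross-ring loss where the unmodified sugar loses 120.

Plot a separate curve for each form, since equal signals needn't mean equal amounts. Use sucrose as the denominator only if it holds steady over your time course. Put both masses on the order before the main batch ships.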